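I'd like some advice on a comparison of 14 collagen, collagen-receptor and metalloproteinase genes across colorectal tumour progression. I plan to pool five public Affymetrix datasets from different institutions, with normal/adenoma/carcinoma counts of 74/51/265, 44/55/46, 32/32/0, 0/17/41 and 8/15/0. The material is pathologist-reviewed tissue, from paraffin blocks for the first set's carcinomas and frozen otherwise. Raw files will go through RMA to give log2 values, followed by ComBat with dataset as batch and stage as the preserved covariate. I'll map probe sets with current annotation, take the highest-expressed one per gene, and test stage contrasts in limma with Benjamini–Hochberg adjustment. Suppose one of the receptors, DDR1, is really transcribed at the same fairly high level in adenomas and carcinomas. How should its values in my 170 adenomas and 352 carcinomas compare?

I first wonder whether the uneven mix of stages across institutions could create a false difference. Three datasets contain both adenomas and carcinomas, so ComBat has information with which to separate stage from a dataset-wide shift. The imbalance can make the subsequent limma statistics somewhat optimistic, but I wouldn't expect it alone to move DDR1 much.

Preservation worries me more. In the first dataset, all 265 carcinomas come from paraffin, while the adenomas and normals are frozen. That is 75% of all the carcinomas. ComBat applies a common adjustment to that dataset, which cannot remove a split within it, and protecting stage preserves much of the paraffin effect as though it were carcinoma biology.

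Would that be large enough to matter? Fixation fragments and modifies RNA, weakening specific hybridisation relative to background. RMA equalises overall distributions but cannot restore each probe set's rank, so shifts of roughly a log2 unit are plausible. A fairly highly expressed gene has plenty of signal to lose, making a fall likelier, although the direction depends on its probes. The first dataset supplies roughly half the within-dataset information for this contrast, and with so many samples, a residual shift of a few tenths could readily be significant.

So I expect DDR1 to look different despite equal transcription, most likely lower in the 352 carcinomas than in the 170 adenomas, with the paraffin samples driving the difference. I would exclude those 265, rerun RMA and probe set selection, and fit stage plus dataset directly in limma. That leaves 87 frozen carcinomas, with 72 adenomas from the same two datasets providing the direct comparison, where the DDR1 difference should be near zero. Plotting the contrast separately for each original dataset should show the first as the outlier.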